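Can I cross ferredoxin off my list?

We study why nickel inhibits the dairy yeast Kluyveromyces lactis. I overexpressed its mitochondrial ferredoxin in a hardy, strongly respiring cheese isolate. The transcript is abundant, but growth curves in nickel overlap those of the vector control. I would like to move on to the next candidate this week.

Not yet. Your hardy isolate may have reserves that make additional ferredoxin redundant. In baker's yeast, a mild defect in respiratory regulation can be what makes ferredoxin's protection against copper visible. Whether this extends to your system is unknown, so repeat the comparison in your isolate and a mildly respiration-impaired relative, using doses that slow both similarly. Avoid antioxidant mutants, which can cancel or invert the benefit. Alternatively, partially weaken ferredoxin in your isolate and look for hypersensitivity at a nickel dose that barely slows the parent.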